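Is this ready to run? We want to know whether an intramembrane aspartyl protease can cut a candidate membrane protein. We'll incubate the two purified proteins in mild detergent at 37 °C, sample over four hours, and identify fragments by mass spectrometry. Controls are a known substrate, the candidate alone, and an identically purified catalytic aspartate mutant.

Whenever a mutant stands for the loss of one activity, I ask whether a second loss could give the same readout. It can with influenza polymerase, where a cap-binding mutant moves faster, probably in part because it also lets go of a host enzyme.

In your enzyme family, the aspartates can help bind and protect an uncleaved partner. Mutating them then lowers that partner's level in cells, falsely suggesting that its abundance depends on proteolysis. But this mistake requires cleavage to be inferred from something that binding alone could change. You will be identifying the cut products themselves, from purified components, and protective binding cannot make those.

Go ahead as written. Fragments that accumulate with wild type, but not with the aspartate mutant or the candidate alone, support cleavage by your protease under these conditions.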